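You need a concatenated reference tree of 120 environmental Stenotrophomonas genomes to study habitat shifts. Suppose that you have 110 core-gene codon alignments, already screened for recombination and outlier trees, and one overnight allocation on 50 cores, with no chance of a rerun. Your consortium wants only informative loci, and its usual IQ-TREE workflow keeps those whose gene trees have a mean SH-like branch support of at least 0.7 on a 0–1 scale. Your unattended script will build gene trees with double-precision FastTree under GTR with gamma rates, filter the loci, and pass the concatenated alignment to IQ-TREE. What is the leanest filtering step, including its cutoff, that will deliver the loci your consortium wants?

The workload is 110 loci on 50 cores, or three rounds of single-threaded jobs. A typical core gene has about a thousand nucleotides, and an IQ-TREE search on 120 such sequences under a nucleotide model should take minutes to tens of minutes. Even at half an hour each, all gene trees finish in ninety minutes. The concatenation, at roughly 110,000 sites, is the larger job, so FastTree saves little of the night.

That saving matters only if its supports select the same loci. FastTree reports SH-like values from 0 to 1, which makes a cutoff of 0.7 look directly applicable. However, the consortium's threshold belongs to IQ-TREE's calculation. The tests are related, but the programs differ in tree search, branch optimisation, rate modelling and treatment of identical sequences. Within one genus, many branches rest on one substitution or none, and such differences can shift a locus's mean across the threshold. Double precision improves the handling of short branches without making the supports interchangeable.

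The size of any shift is unknown here, so an adjusted FastTree cutoff would be a guess. Calibrating it would require IQ-TREE gene trees, which already answer the question. Rescoring fixed FastTree topologies would retain two programs and part of the mismatch.

Recombination and outlier trees have already been screened, so neither needs another filter. Bootstrapping also adds nothing to the stated criterion. Requesting SH-aLRT alone gives one number per labelled internal branch, expressed as a percentage, so 0.7 becomes 70.

Replace FastTree with parallel, single-threaded IQ-TREE gene-tree runs using -m GTR+G -alrt 1000. Keep and concatenate loci whose mean support across labelled internal branches is at least 70, equivalent to the consortium's 0.7. FastTree selecting different loci is a risk rather than a certainty, but avoiding it is cheap and very likely fits the allocation.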